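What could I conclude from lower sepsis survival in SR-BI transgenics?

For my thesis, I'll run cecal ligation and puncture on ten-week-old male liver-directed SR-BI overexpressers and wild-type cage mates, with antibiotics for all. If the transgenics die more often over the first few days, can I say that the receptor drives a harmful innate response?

That conclusion could credit immunity with deaths caused by too little corticosterone. These males have nearly lipid-free adrenals at rest, despite minimal adrenal expression. Their corticosterone does climb in sepsis, but only to a bit over half the wild-type level, probably because the liver diverts the HDL cholesterol needed to make it.

Measure serum corticosterone in both groups 24 hours after surgery, at one time of day. A clearly lower transgenic value flags a possible confound.

Most importantly, try splitting each genotype between steroids and vehicle. Immediately after surgery, inject 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously, in 20 mL/kg saline with 3% dimethyl sulfoxide. Give half doses daily for four more days. This markedly improves overexpresser survival, though steroids could also act by damping transgene-driven inflammation.

Begin with a small pilot, as the regimen's effect in wild-type mice isn't established. Steroids can bring two curves together by making controls die more often, so base your thesis claim on the steroid-versus-vehicle comparison inside each genotype.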